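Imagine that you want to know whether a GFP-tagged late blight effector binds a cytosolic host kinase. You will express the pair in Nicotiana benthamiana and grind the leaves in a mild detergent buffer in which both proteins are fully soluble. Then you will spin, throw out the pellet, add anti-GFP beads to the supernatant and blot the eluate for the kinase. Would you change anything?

Both partners are dissolved in detergent lysate, and that settles it. You would worry about discarded pellets if you were capturing intact vesicles from detergent-free extracts of infected leaves. There, tagged late blight RXLR effectors accompany clathrin or Ara6 mainly from the 30,000 × g pellet, so using only the later 100,000 × g pellet costs you signal. But your proteins stay in the supernatant, and their binding requires no vesicle. Throw out the pellet and do the immunoprecipitation, with your usual free-GFP control alongside.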